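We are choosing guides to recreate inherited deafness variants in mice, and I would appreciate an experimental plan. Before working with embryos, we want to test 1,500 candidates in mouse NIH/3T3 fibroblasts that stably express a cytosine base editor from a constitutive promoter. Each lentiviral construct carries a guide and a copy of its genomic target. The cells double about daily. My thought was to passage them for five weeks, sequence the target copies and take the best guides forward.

The change that matters most is to build the measurement around days 10–17. An edit lasts, but the cells carrying it can lose ground in a growing culture. From around the third week, editing may read lower and vary more between infections. A growth cost of the editor is a plausible explanation, though unproven, and carrying more cells would not remove it. A lone five-week sample would give you no way to see that this had happened.

The evidence for those dates comes from a single human cell line, so this plan tests them in your fibroblasts.

1. Set up at least two separate infections, each with about 1.2 million infected cells, or 800 per construct.
2. Harvest on days 10, 14 and 17. Add days 3 and 6 to see the rise, and days 21 and 27 to detect a fall. Do not assume that editing saturates in the first week.
3. Analyze guides that reach 100 reads in every sample under comparison.
4. Plot each day's mean C-to-T editing at protospacer positions 4–8. Compute replicate correlations by position, and correlations between harvests.
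5. Pick successive harvests with near-maximal editing and good agreement of both kinds. Stop where either editing or agreement deteriorates. If your cells hold steady through day 27, use those samples too.
6. For every guide and position, pool the chosen days within an infection as summed edited reads over summed total reads.
7. Compare the pooled infections by correlation and mean squared difference, then merge them if they match.
8. Read guides and targets together in an early harvest, because lentiviral recombination uncouples some. Rank candidates by edited reads / (total reads × correctly paired fraction).

If you can, cross-check the ranking by putting the library into editor-free fibroblasts, transiently transfecting the editor and sequencing about three days later.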